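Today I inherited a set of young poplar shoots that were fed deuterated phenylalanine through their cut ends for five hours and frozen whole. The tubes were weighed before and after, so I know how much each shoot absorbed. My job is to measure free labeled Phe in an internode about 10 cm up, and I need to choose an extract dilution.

I'll keep that extract concentrated. The label had to pass lignifying tissue, which probably captured much of it. In Arabidopsis, free label above the bottom 2 cm runs some 20–30 times below the basal level. Absorbed dose minus ordinary lignin demand could put me far too high, especially as feeding seems to raise that demand.

I'll assay the rinsed basal 2 cm, center my upper standards on one-twentieth of its concentration, and bracket widely. That ratio is only a guess for poplar, so I'll profile one shoot in 2 cm pieces before processing the others.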